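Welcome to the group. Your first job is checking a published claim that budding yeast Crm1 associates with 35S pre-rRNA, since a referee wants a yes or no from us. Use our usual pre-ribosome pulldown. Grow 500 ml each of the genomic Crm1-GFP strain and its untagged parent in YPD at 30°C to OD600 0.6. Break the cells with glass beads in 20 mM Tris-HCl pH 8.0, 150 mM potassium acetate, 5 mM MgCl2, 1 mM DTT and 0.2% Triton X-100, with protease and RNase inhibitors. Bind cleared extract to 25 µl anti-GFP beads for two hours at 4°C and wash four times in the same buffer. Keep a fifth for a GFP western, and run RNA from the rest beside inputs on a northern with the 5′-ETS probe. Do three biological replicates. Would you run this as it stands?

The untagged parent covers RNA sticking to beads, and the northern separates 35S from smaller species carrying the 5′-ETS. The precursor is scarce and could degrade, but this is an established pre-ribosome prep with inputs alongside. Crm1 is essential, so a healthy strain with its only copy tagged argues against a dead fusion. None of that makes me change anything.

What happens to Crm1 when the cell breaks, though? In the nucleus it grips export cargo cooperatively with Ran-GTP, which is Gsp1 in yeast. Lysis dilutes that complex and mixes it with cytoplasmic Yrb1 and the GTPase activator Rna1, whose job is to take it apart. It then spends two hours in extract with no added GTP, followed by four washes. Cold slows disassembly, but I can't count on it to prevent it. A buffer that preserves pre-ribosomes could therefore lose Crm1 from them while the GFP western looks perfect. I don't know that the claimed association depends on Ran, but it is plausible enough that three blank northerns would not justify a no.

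Has this buffer ever been shown to hold an exportin on a pre-ribosome? Being our usual method only vouches for our usual baits. Ran is one possible weakness, but salt or detergent could matter too, so fixing my favourite suspect might leave the test blind. Comparing complete buffers on one extract avoids having to guess.

I couldn't predict the winner from chemistry, and would have distrusted EDTA around ribosomes. Limited experimental evidence on yeast Crm1 supplies the answer, though only qualitatively: our kind of buffer can lose every pre-rRNA, whereas a phosphate buffer with EDTA and NP-40 retains them with no Ran added. Which ingredient matters is unknown.

I won't run it unchanged. I'll break each strain in a low-salt HEPES buffer without detergent and split the extract. One half gets our usual conditions. The other gets two volumes of 25 mM sodium phosphate pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with inhibitors and 0.2% final NP-40, followed by matching washes. I'll also probe for 20S and 27S, which mark particles Crm1 is known to export. Enrichment of 35S over the parent across three replicates means yes, and its absence counts only in a condition that recovers those cargoes.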